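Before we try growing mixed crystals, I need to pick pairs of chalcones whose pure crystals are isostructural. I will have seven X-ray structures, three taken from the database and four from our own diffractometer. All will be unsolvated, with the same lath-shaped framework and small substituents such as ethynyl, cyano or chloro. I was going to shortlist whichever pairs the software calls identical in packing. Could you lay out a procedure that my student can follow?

The natural first move is to run XPac and shortlist everything labelled 3-D similar. That label can come from alternate molecules alone, with the intervening ones arranged differently. A full match in Mercury's default search is also insufficient, as 15 lath-shaped molecules can occupy one double layer and reveal nothing about its stacking. Have your student use both tools and spend most of the effort viewing what matched.

First, select corresponding framework atoms and keep XPac's default settings. Go through every 3-D hit looking for molecules that were left out.

Second, open Crystal Packing Similarity in Mercury, allow molecular differences, and set the cluster to 20, with distances within 20% and angles within 20°.

Third, turn each overlay until the layers are clear. You need superimposed molecules outside the double layer. If the cluster has none there, raise it to 30 and inspect again. With bigger molecules, this may demand more than a desktop can manage.

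Fourth, study the close calls on both sides, because either program's cutoffs can be unsuitable. Bring the cells into the same setting and find out what lies behind any doubled axis.

Finally, to see whether a 15-molecule hit survives, hold the tolerances constant across clusters of 15, 20 and 30. Include a known isostructural pair, which should match at all three sizes. If your candidate loses molecules, the number won't tell you why. Display them, reject the pair if they are plainly packed differently, and relax the tolerances a little and reassess if they only just miss.

Expect broad agreement between XPac and the 20-molecule overlays for simple chalcones like these. It is unproven that the combination makes fewer false calls than either default, or that these sizes are always adequate.

Describe pairs with different stacking or intervening molecules as sharing only a layer or subset. Shortlist those with no XPac omissions and a complete overlay that visibly continues beyond the double layer, recording atoms, tolerances, molecules matched and root-mean-square deviation.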